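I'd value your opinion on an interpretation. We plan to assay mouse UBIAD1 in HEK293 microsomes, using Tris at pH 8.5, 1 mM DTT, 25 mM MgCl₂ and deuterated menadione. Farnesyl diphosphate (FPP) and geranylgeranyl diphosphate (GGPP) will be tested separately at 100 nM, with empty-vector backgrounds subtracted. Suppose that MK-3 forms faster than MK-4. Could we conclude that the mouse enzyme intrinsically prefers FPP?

You would be inferring a property of a protein from a ratio measured in a single solution. That works if the solution affects both reactions about equally. If a component pushes the numerator up and the denominator down, the ratio can be highly reproducible and still hold only for that recipe.

The component I would question is your magnesium. With human UBIAD1 in insect-cell microsomes, raising added Mg²⁺ toward 30 mM promotes the reactions of FPP and the shorter geranyl donor, but reduces MK-4 formation from GGPP, which does best with no addition. Should the mouse enzyme share this behaviour, 25 mM would exaggerate any preference for FPP, or even create one.

I can't promise that it does. Your species and host cells differ, the mechanism is unsettled, and human preparations give different answers in different hands. For now, your result would mean only that FPP is used faster in that buffer.

To say more, run both donors at 0, 0.1, 1, 10 and 30 mM added MgCl₂, and find the pH optimum of your own membranes. If FPP leads throughout, and also when each donor is at its best, you have a much stronger case at this donor concentration. If the curves cross, report a magnesium-dependent preference. Either way, give the shared-buffer and individually optimised rates, with the magnesium used for each.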